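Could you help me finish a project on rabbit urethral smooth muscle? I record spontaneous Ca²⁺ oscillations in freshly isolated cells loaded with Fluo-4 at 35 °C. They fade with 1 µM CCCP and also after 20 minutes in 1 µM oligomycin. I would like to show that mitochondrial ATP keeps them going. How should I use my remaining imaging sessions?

Most people would add replicates and take the drugs' agreement as proof. However, oligomycin can inhibit oscillations by generating reactive oxygen species (ROS), while CCCP may act through depolarization. Spend your sessions running vehicle and each drug with and without 10 µM MitoTEMPO, a mitochondrial antioxidant, and measure total ROS plus superoxide. Compare fractional inhibition, 1 − after/before, with rabbits as replicates. If only oligomycin's inhibition shrinks, ROS contribute to it. Published results are mixed, and your warm cells could really be ATP-limited, so check the rescue and measure ATP if inhibition outlasts ROS removal.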